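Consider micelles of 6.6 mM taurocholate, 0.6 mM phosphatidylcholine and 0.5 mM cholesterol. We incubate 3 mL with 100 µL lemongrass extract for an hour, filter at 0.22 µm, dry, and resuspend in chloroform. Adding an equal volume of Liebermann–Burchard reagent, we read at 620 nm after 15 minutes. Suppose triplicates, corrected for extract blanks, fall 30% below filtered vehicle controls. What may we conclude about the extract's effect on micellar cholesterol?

We have about 13 times as much taurocholate as cholesterol, and both are steroids, so we might wonder whether both are being measured. However, the blue-green Liebermann–Burchard colour develops readily from sterols with a ring double bond, such as cholesterol's at C5, which are converted to conjugated polyenes. Taurocholate has a saturated nucleus and gives very little absorbance at 620 nm under these mild conditions. As a charged salt, it also dissolves poorly in chloroform. Any small background common to both sets of tubes would slightly understate the percentage fall, and even removing all the taurocholate would not take away enough of its own colour to explain a 30% drop.

With the extract's colour subtracted and filter losses shared by the vehicle controls, we may conclude that the extract lowers the cholesterol held in filterable micelles by about 30%. If the controls retain the full 0.5 mM, that leaves roughly 0.35 mM. Lemongrass extract thus reduces the micellar solubility of cholesterol at this dose in vitro.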